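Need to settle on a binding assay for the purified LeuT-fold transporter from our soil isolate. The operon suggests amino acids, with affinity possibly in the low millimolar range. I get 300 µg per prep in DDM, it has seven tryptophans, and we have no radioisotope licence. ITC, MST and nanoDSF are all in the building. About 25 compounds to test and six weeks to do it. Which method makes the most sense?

I'd use nanoDSF. Seven tryptophans should give plenty of signal without labelling, it tolerates DDM and high ligand concentrations, and one prep covers the screen. ITC at millimolar affinity could consume a prep per titration for very little heat, while MST is prone to detergent and buffer artefacts at these ligand concentrations.

Spend the first week confirming a clean, repeatable transition. Use 10 µl capillaries at 0.2 mg/ml, ramping from 20 to 90°C at 1°C/min, in 50 mM HEPES pH 7.5, 150 mM NaCl and about 0.03% DDM. Keep sodium present because many LeuT-fold transporters need it to bind substrate. At 2 µg per capillary, 25 compounds in triplicate with controls take about 200 µg.

Make 100 to 200 mM stocks in that buffer, readjust their pH, and screen at 20 mM. Tyrosine and cystine won't dissolve that far, and free tryptophan and tyrosine interfere with the fluorescence, so run protein-free blanks and see whether backscattering gives a usable transition for those. Include at least four buffer controls per run, and follow up shifts exceeding three standard deviations and about 1°C.

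In weeks three and four, titrate the best few from 0.5 to 50 mM on fresh preps. Compare each with its D-isomer, and repeat with choline chloride replacing NaCl. A stereoselective, sodium-dependent shift is convincing, although a proton-coupled transporter won't need sodium. Amino acids can stabilise proteins nonspecifically, so distrust anything that shifts only at the top dose. Glycine and alanine can do this to mitochondrial carriers even at 10 mM. Your family may differ, and either could be a real substrate, so check small shifts from those two at 10 and 50 mM on family members with unrelated substrates, if you can borrow some. Use the results as a ranking, because melts don't directly give a Kd.

Keep the last fortnight for confirmation. MST with labelled protein is worth trying if the melt is unreadable or aromatic amino acids are the main candidates, and ITC only if something binds in the tens of micromolar or tighter. Since substrates can bind without shifting Tm, your best fallback, and your proof of transport, is uptake of stable-isotope-labelled amino acids into cells or proteoliposomes by LC-MS.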